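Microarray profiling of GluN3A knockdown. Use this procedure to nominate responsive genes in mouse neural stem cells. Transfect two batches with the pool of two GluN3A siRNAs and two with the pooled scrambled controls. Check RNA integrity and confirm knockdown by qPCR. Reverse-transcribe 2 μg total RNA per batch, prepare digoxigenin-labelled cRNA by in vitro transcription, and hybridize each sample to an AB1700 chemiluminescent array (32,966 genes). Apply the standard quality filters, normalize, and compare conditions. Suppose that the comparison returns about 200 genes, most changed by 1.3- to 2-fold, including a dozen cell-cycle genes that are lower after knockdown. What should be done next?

Let's ask what this kind of profiling assumes. It is best established on abundant, intact RNA from fairly uniform cell populations, with most transcripts unchanged between samples so that normalization works. We have 2 μg of checked RNA per batch, and only about 200 of nearly 33,000 genes move. Our material fits those requirements well, and 1.3- to 2-fold changes are reasonable after a partial knockdown.

Neural stem cells are less fixed in state than a typical cell line, though. Density or spontaneous differentiation can move cell-cycle genes together, so our dozen genes may represent one shift in proliferation. The scrambled cultures share the handling and transfection stress, so we would need a consistent difference between the arms to produce this artificially. With two batches each, that is possible, but it is something fresh cultures will readily test. A real change in proliferation would also be a legitimate consequence of losing GluN3A.

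We also need to consider the siRNA sequences. Each can repress unintended transcripts through short seed matches, typically by about the amounts we see, and scrambled controls have different seeds. This probably accounts for some of our list, and confirming GluN3A knockdown cannot tell us which part. It limits what we can claim about individual genes, but the procedure only sets out to nominate them.

So we keep the 200 genes as candidates and move on to validation. We choose several cell-cycle genes and some of the strongest other hits, then measure them by qPCR in fresh, density-matched transfections, using each siRNA separately. We favour genes that respond to both in line with knockdown, and confirm the important ones by rescue with siRNA-resistant GluN3A or by independent suppression such as CRISPRi. If the cell-cycle signal holds, EdU incorporation, cell counts and differentiation markers will tell us whether the cells really divide less.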